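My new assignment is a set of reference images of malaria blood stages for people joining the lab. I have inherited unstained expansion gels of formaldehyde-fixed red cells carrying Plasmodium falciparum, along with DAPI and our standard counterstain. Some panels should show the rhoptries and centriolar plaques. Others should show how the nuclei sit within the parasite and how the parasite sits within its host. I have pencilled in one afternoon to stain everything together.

What DyLight 488 NHS ester reveals in these gels depends on what it is diluted in. Plain PBS brings forward protein-dense organelles, while PBS with 3% BSA brings forward the membranes of the red cell, parasite and nucleus. One shared staining mix would therefore shortchange half my panels.

I'll cut a gel in two and give each half 10 µg/mL dye plus DAPI, in plain PBS for the organelle panels and in 3% BSA/PBS for the anatomy panels. An earlier BSA block won't produce outlines by itself. Both halves get 2.5 hours of gentle shaking in darkness at room temperature, three 10-minute PBS-Tween washes and re-expansion in water.

For a 3D panel of a segmented schizont, I'll subtract the BSA piece's dye channel from its DAPI to help part adjacent nuclei, watching for eroded interiors.

This effect has little documentation and no known explanation, so I'll confirm the two patterns on that first pair before cutting more. Each caption will state the diluent and make no claim about lipids.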